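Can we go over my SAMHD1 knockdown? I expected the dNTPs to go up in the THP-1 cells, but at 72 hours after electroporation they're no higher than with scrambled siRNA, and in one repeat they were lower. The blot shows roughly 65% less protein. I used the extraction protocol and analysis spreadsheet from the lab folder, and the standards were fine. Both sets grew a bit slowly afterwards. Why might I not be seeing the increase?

My best bet is that the remaining 35% of SAMHD1 is enough to keep pools down, especially in cycling THP-1 cells, where synthesis is already high.

- To get a clearer effect, aim for over 90% depletion and compare PMA-differentiated cells, whose pools depend more on SAMHD1.
- Slow growth after electroporation could mask a rise by reducing the S phase fraction. Include untouched cells, and use gentler settings if needed.
- Normalization could also hide it. Check that the spreadsheet uses each sample's actual viable count and extract volume.

Check the spreadsheet today, then run DNA content flow alongside your next harvest. Look at each dNTP separately, as dATP and dGTP often respond most. If siRNA stays marginal, use Vpx particles or a CRISPR knockout.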